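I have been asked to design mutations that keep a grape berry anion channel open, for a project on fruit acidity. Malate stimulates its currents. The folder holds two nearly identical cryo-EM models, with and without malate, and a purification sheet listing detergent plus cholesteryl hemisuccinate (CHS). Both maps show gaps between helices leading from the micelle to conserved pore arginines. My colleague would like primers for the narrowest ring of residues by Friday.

Mutating that ring assumes it is the gate, but I have not seen anything open. Why would an activator leave no trace? Both samples contained CHS. Its sterol could sit in those gaps while its succinate takes malate's place on the arginines, keeping the pore plugged with lipid. Extra malate is no reassurance, since CHS collects in the micelle. I could be targeting the wrong obstruction.

Today I can look for sterol density reaching the arginines and calculate pore radii with and without modeled lipids. Bare chloride needs about 1.8 Å. If the protein alone leaves ample room, that ring is a doubtful target.

What I most need is a fresh preparation, identical except that CHS is never added. I will request grids with and without malate, then sort both particle sets equally carefully by pore and gap density, with symmetry off. Side chains that differ between plugged and unplugged classes will become my candidates for patch clamp.

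The precedent is a single channel, and lipid gating in native membranes is unproven. I will mark Friday's primer list as provisional.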